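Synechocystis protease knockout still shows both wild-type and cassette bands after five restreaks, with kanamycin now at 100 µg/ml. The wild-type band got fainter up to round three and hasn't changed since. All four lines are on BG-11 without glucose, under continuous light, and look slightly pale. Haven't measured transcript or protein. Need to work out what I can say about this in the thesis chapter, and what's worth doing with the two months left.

The protease is probably needed under these conditions. I can write: "The mutation failed to segregate in four lines after five restreaks at up to 100 µg/ml kanamycin, suggesting that the gene is required for photoautotrophic growth in continuous light." I can't yet call the lines knockdowns, and the paleness could be kanamycin stress.

More identical restreaks won't help. This week I'll confirm both cassette junctions and sequence the wild-type band, with a no-template control. I'll also streak in dim light (about 5 µmol photons/m²/s), with and without 5 mM glucose if my background tolerates it. Segregation within three or four rounds would mean the requirement is conditional.

Meanwhile, I'll measure wild-type copy fraction by qPCR, transcript by RT-qPCR, growth and whole-cell spectra, ideally against a neutral-site kanamycin-resistant control. Passaging without kanamycin is cheap too: a rebounding wild-type allele would support selection for the gene. I should freeze the lines first and genotype every culture I measure, since the ratio drifts.

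The strongest test is whether the native locus segregates once there's a second copy at a neutral site. That's tight in two months, so it's only worth starting if I can build the construct within two weeks. Otherwise it goes in future work, and I keep the last fortnight for writing.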